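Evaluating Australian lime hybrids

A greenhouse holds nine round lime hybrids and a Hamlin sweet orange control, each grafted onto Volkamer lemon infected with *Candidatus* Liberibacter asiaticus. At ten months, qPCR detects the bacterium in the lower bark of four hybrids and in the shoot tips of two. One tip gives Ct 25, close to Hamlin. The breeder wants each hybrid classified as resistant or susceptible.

Calling the four hybrids susceptible could eliminate the very plants being sought. Stem DNA probably arrives through the phloem from the rootstock, and qPCR does not distinguish live cells from dead ones. Even a tip reading close to Hamlin can accompany negative leaves and budwood that infects nothing. Classification must therefore rest on leaves, transmission, and regrowth, with Hamlin treated identically throughout.

First, verify every rootstock. Begin by scoring Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative. Infected bark often reads around 30 or somewhat later, so a stricter cutoff would exclude valid challenges.

Second, test midribs and young flush apart from stems, repeatedly and ideally for two years. Stem-positive plants remain unresolved in the meantime.

Third, graft two 3–5 cm pieces of apical budwood onto healthy sweet orange, testing a portion of each. Avoid bark patches, which often fail. Tip-prune recipients after three months and test their leaves at 12 and 24 months.

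Fourth, where practical, test leaves of rooted cuttings after ten months, shoots of top-grafted sweet orange, or clean psyllids caged on flush for 72 hours. Propagate early, since a declining rootstock can kill a resistant scion. Decline is no reason for rejection, and failed grafts or cuttings are missing data.

Last, cut each scion to 5 cm above the union and test new leaves after 30 days. Regrowth draws bacteria upward and needs no additional bench space.

Reject hybrids with reproducible leaf infection or transmission comparable to Hamlin. Retain those whose leaves, regrowth, and recipients stay negative while controls become positive. Negative tips add confidence. Otherwise, record "apparently resistant, with bacterial DNA in stems" and continue testing. This approach rests on few genotypes and one rootstock, and it neither excludes transient infection nor establishes field resistance.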